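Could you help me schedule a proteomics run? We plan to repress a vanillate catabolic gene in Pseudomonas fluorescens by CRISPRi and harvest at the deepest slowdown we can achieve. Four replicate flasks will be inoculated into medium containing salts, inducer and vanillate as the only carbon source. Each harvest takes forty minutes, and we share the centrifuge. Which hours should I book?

Your booking depends on when repression starts. As written, the population does all its growing under a penalty that falls unevenly on its members, and in that circumstance the lightly penalised tend to become common. Something similar may explain why mammalian base-editing screens lose edited cells after several weeks: the editor is possibly toxic, giving cells with little activity the advantage.

In your flasks, bacteria with weak knockdown might get first use of the vanillate. You could end up measuring mainly their proteins and understating the response in all four replicates.

Adding inducer at inoculation can actually give a milder phenotype than adding it in early exponential growth. In P. putida, the later addition can bring the minimum rate down almost twofold further. That rests on one guide, with no proven cause, so pilot both timings in your species, including an induced non-targeting control. For the delayed flasks, induce once ln(OD) rises linearly, making sure that log2(plateau OD / induction OD) exceeds three after blank correction. Follow the slope in short windows. Choose the schedule with the deeper trough before substrate runs out, and book the centrifuge for that trough, provisionally three to four doublings after induction.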